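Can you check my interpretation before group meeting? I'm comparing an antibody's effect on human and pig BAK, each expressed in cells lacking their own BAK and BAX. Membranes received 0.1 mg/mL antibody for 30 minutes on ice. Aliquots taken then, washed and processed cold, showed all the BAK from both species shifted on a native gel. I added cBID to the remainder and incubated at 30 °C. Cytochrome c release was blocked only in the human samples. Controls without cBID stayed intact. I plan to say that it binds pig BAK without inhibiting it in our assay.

Data like these arise when an antibody attaches to an ortholog but fails to stop its activation. Recognition and inhibition are separate properties, and one can carry across species without the other.

Pre-incubation on ice causes false negatives when binding is so slow that much of the target remains free as the activator is added. You would then see a weak or absent shift in the cold sample, and you would pre-incubate at assay temperature before judging. Your pig BAK was already fully shifted before it met cBID. A warm pre-incubation has no unfinished binding to complete, so you can keep your protocol.

Confirm the result with independent membrane preparations. For each condition, calculate the fraction released as supernatant signal divided by supernatant plus pellet signal, using equivalent loadings, and compare the antibody with an isotype control. Show the native gel beside those values. Your slide can read, "Binds pig BAK but does not inhibit cBID-induced release after 30 minutes on ice at 0.1 mg/mL." Leave the mechanism open, since these measurements do not identify it.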